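A pellet of freshly made protein, dissolved in 8 M urea, ought to enter isolated mitochondria easily, because it is already unfolded. Yet proteins with strong targeting sequences can enter less well after this treatment. Precipitation and unfolding probably remove helpers picked up from the cell extract in which they were made.

The general point to revise is that a well-meant preparation can cost a protein its companions.

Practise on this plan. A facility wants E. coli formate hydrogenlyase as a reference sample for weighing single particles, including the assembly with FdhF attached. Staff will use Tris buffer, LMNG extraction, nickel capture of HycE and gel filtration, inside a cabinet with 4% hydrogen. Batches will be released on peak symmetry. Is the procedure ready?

Both procedures rely on a reversible partnership outlasting the preparation.

| Role | Mitochondrial import | Reference sample |
|---|---|---|
| Material recovered | Targeted protein | Hyc subunits |
| Companion at risk | Helpers, probably | FdhF |
| Well-meant step | Precipitation and urea | Purification in the cabinet |
| Consequence | Poorer import | Lighter particles |

Expect the main species to lack FdhF, about 80 kDa, even if its peak is symmetrical. It could be mislabelled as the complete assembly.

The remedies differ. Import substrates can stay in their extract, but this reference must be purified. What you need to memorise is that hydrogen-containing anaerobic conditions protect this enzyme's hydrogenase activity while leaving almost no FdhF, by an unproven mechanism. Air sacrifices the [NiFe] site's integrity but saves some FdhF. Revise the procedure to run in air from lysis onward. Keep the earlier main gel-filtration species, verify FdhF by mass spectrometry, and label the product as a mixture with and without it.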